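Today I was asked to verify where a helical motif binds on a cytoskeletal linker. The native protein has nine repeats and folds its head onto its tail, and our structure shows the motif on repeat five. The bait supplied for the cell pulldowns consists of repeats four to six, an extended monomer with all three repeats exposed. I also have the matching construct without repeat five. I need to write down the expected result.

The usual test is to delete the domain and look for lost binding, which can mislead when the deletion opens a closed protein and exposes other sites. My bait, however, lacks the head and tail, and its repeats are already accessible. There is nothing for the deletion to unmask.

I will therefore predict reduced recovery and run the ordinary comparison three times, normalising to captured bait and including the tag alone. A fall to background would support repeat five as this fragment's only site, while residual binding could come from a neighbour.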